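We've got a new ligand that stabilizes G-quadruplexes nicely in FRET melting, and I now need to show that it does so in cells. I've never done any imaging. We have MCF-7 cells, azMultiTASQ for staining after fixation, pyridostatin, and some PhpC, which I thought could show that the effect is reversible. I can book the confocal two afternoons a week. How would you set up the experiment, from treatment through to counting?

I'd compare nuclear foci per cell across six conditions: vehicle, pyridostatin as the positive control, your ligand at two doses, PhpC alone, and the lowest effective ligand dose plus PhpC. Pilot just vehicle, pyridostatin and a no-probe coverslip first, with facility staff helping. Include ligand-treated, unstained cells too, because many G4 ligands fluoresce.

Seed about 50,000 cells per well on #1.5 coverslips in 24-well plates, in duplicate, and treat the next day. Reasonable starting points are 5 µM pyridostatin for 24 hours and 20 µM PhpC added an hour before your ligand. Choose ligand doses that leave at least 80% viability, and match DMSO throughout. That order tests prevention, so for true reversal, add PhpC after ligand washout and compare with washout alone.

Fix in 4% paraformaldehyde for ten minutes and permeabilize in 0.1% Triton X-100 for ten. Try 20 µM azMultiTASQ for an hour, wash, then click with about 1 µM DBCO dye for 30 to 60 minutes in the dark. Spin the dye first, since aggregates resemble foci. Wash well, add DAPI and mount in antifade. If background is high, lower the dye concentration or try a terminal alkyne dye with copper. Brief detergent pre-extraction helps if cytoplasmic signal swamps the nuclei.

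Use a 63x oil objective and z-steps of about 0.3 µm. Set the laser and gain so pyridostatin doesn't saturate, then leave them fixed. Choose fields by DAPI alone and collect about 100 nuclei per condition. Slides keep for a week in the dark at 4 °C, so image one complete set each afternoon.

Count in CellProfiler or Fiji with one threshold across conditions, recording nuclear intensity too. Run at least three independent experiments and do statistics on their means. A dose-dependent rise supports stabilization, even if PhpC only partly suppresses it. To judge suppression, ask whether your ligand gives a smaller rise over PhpC alone than over vehicle. In pre-extracted cells, PhpC itself may raise azMultiTASQ counts, mostly in the cytoplasm but a little in the nucleus, so simply comparing ligand with and without PhpC can hide the effect. If pyridostatin works but your ligand gives flat or lower counts, it may compete with the probe, so check with BG4 antibody staining.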